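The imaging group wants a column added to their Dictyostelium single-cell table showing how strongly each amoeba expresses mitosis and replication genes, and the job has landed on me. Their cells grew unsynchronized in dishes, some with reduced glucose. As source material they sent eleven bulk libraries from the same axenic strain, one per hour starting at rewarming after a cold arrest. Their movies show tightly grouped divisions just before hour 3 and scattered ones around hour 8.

Which libraries actually resemble a normal cell preparing to divide? The movies point to the first wave, but they show cytokinesis, and transcription runs earlier. That first cycle also seems abnormal, perhaps from the chilling. Some replication genes spike at 1 h, yet most ordinary M/S markers wait until 5–7 h. At 3 h the RNA already reflects G2 growth. A 2–4 h versus 6–8 h comparison would thus tend to award growing cells the highest scores.

My starting assignment is therefore M/S at 5–7 h and reference at 3 h, with nothing from 0–2 h in the comparison.

To check it, I need peak times. For every reliably detected gene, I convert normalized expression to percent of its time-course total, require max − median > 1.5 × the median absolute deviation, and file it under its highest hour.

Next I cluster their cells without consulting the bulk data and pull markers at AUC > 0.8. I hope to see one cluster rich in cytokinesis genes and another rich in translation and oxidative phosphorylation genes. Each marker list gets a hypergeometric test against each hour's genes, with the genes common to both datasets as the universe. If the overlaps favor different hours, I move the windows. GO terms alone would lure me toward 1 h.

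Finally, I select genes that top out inside the M/S window and significantly exceed the reference. Their average scaled expression becomes the column. Before sending it, I confirm that it rises toward the second wave, falls afterward and isn't driven by ribosomal genes.

My cover note must say that this is unbenchmarked, that cluster agreement isn't independent evidence, and that they should check with a PCNA reporter. Other strains, media or arrests need their own windows. High scorers probably include late-G2 cells, and glucose-deprived cells may score high while stalled there.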